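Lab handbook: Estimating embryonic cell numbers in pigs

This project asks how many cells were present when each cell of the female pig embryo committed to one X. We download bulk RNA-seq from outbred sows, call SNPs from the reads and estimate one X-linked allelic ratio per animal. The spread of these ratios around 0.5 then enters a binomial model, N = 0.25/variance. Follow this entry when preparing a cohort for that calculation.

Archived reads reflect whatever entered the tube, which may include pooled, contaminated or chimeric tissue. For reasons still unconfirmed, some libraries are imbalanced on autosomes too. Their convincing X ratios inflate the variance, making N too small.

1. Correct mapping bias and keep each gene's deepest SNP, requiring ten reads per allele and a cohort mean reference fraction of 0.40–0.60. This removes unreliable sites, though affected samples remain.

2. Mask pseudoautosomal and escape regions, because they dilute skew.

3. Since phase is unknown, fold reference fractions as x = max(r, 1 − r). Using ten or more SNPs, estimate μ (0.5–1) by maximum likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

4. Call, filter and fit each sow's two autosomes closest to the X in size identically, because the X alone cannot reveal global imbalance.

5. **Discard the sow if either autosome reaches 0.60.** This cutoff is empirical, so verify that most fall below it.

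6. Calculate N from the remainder. Treat it as approximate, because mild skew is poorly resolved and near-complete skew is missed.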